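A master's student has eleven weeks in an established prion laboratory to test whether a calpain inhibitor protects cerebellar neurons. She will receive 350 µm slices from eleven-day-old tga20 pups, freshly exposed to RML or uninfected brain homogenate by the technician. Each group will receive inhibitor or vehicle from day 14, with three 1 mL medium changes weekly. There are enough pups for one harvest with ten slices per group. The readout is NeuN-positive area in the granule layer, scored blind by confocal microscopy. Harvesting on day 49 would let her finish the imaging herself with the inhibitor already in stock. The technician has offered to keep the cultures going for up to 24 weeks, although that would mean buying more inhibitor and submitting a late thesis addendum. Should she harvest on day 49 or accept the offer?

Day 49 leaves four of her eleven weeks for staining, imaging and writing, so what I need to know is whether there will be enough neuronal loss by then for a drug to prevent.

The inoculum goes onto the slices and much of it washes away, so damage depends on new prion replication. That would worry me in wild-type tissue, where disease is slower. But tga20 overexpresses PrP severalfold, and RML typically causes clear granule cell loss in these slices by about six to seven weeks. The long incubation periods of prion disease in animals are therefore a poor reason to wait.

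The inhibitor arrives on day 14, ahead of the expected degeneration, and gets five weeks to act. It could decay or bind to medium components, but it is replaced three times a week, and longer culture would not cure underdosing. It could also be toxic or improve survival generally, which the uninfected groups will reveal. If it protects by reducing prion replication, that changes the mechanism but still answers her question.

At harvest, NeuN area could reflect reduced expression as well as cell death, but that is equally true later. Ten slices per group, scored blind, is reasonable for a substantial rescue. Could the infected slices be too far gone? Heavy loss with vehicle is the contrast she needs, whereas months more would risk exhausting the granule layer even in treated slices and hiding a real delay. Ageing controls and contamination would add further risk to her only harvest.

I am fairly confident that seven weeks falls in the informative window, though whether the drug works remains open. She should decline the extension and harvest on day 49 as planned.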